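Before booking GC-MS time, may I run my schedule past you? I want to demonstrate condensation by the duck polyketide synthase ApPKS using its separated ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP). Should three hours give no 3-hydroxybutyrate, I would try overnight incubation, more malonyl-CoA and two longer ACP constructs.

Spend that time on *E. coli* ACP instead. With separated ApPKS domains it gives product, while duck ACP, despite being loaded, gives none detectable. Longer incubations, altered substrate levels and new ACP boundaries don't cure this.

Run both carriers at 100 µM of the phosphopantetheine-bearing form, confirming their loading and the ketosynthase's acetyl priming by mass spectrometry. Should even bacterial ACP fail, check the ketoreductase, then suspect your ketosynthase fragment and try full-length ApPKS. If product appears and mutating the ketosynthase's catalytic cysteine to alanine removes it, report condensation.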